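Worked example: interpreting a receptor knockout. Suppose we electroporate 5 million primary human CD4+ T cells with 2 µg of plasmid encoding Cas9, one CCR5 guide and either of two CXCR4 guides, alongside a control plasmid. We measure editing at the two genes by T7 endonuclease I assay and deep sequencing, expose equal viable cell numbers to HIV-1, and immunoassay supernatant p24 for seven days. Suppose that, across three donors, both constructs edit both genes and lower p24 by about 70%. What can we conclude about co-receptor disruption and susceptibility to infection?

Your p24 signal requires virus to enter cells, replicate and release capsid into the medium, so I'd ask where else it could be lost or gained. Electroporation could leave fewer productive cells, but the control plasmid and equal viable inputs cover most of that. A remaining growth defect would need to be substantial to explain a 70% drop, and should be obvious in end-of-week counts. Leftover inoculum also contributes p24, but it does so in both arms and would shrink the apparent protection.

Cas9 could also cut partly matching sites. To explain your result, those cuts would have to disable something HIV needs in a large share of cells. Two different CXCR4 guides are unlikely to share such a site. The common CCR5 guide escapes that check, but a frequent off-target hit on an essential host factor is far less likely than an effect of the confirmed edits in known entry receptors.

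You can reasonably conclude that co-receptor disruption makes these cultures less susceptible to the tested virus, cutting its output by about 70%. That figure is not the fraction of resistant cells, because reduced spread compounds over several rounds and cells retaining receptors still produce virus. Since both genes were edited together, which edit deserves the credit depends on the strain's tropism.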